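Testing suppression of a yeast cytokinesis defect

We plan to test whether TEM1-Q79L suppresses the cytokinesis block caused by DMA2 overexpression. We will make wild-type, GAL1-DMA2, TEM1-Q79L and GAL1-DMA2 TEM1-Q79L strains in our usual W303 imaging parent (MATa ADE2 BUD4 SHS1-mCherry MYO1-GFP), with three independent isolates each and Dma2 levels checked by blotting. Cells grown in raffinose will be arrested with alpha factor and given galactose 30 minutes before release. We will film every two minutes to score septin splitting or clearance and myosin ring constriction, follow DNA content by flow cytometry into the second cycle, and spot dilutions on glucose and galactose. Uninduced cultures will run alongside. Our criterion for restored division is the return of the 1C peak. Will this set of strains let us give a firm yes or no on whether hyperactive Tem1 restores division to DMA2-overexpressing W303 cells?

The BUD4 in your parent's genotype matters here. Standard W303 carries a frameshifted bud4 allele, and Bud4 stabilizes the septin double ring at cytokinesis. Repairing it makes splitting easier to film, but it also strengthens the structure that Tem1 signalling must remodel before the myosin ring can constrict. A partial recovery of signalling could clear the fragile septins of ordinary W303 and still fail in your strain. All three isolates would share that dependence, so their agreement wouldn't reveal it.

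Induction worries me much less. Raffinose leaves GAL1 ready to respond, and 30 minutes before release plus roughly 90 to reach cytokinesis gives Dma2 about two hours to accumulate. Your GAL1-DMA2 strain will show whether that suffices, and the blots will catch apparent rescue caused by lower expression. Constriction takes around five to eight minutes, so your movies should capture it in about three frames, enough to score whether it happens.

The 1C peak is a less secure criterion. It requires septum digestion as well as cytokinesis, and separation can take ten or twenty minutes, comparable to a mother cell's G1. A modest extra delay could therefore leave divided cells attached until they replicate again, hiding much of the peak. The movies would reveal constriction, but wouldn't prove that the cytoplasms had separated. Nor would the spots settle it, since they reflect many generations of overexpression.

So I expect this set to tell you about your BUD4 derivative, but a negative result would not be a firm no for W303. I am confident of that limit, though unsure whether the allele will actually reverse the outcome. Build the same four genotypes with the native bud4 allele and run both sets together, scoring septin clearance where clean splitting is absent. Wherever rings constrict without the 1C peak returning, digest a fixed sample with zymolyase and check whether the cells come apart before calling it a failure.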